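It is easy to label a mutant of the gene activator EWS/FLI dead when it barely responds to an isolated DNA repeat. On the natural promoter containing that repeat, it can be fully active, possibly because nearby proteins assist it. Removing context can conceal much of what a molecule can do.

Exercise.

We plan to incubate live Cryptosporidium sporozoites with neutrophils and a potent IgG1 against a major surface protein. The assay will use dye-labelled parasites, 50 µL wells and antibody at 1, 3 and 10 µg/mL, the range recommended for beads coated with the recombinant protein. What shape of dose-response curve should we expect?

Solution. The range was established with the antigen out of context. The coated bead matches the bare repeat, and the parasite surface matches the promoter. If that surface strengthens the interaction, expect a high, nearly flat line, which would reveal little about potency.

This is a suspicion for Cryptosporidium, but the gap is real for malaria sporozoites, probably because of their dense circumsporozoite protein coat. Antibodies needing about 1 µg/mL on beads can promote robust neutrophil uptake of those parasites at 5 ng/mL, well under the bead floor of 100 ng/mL. Centre the pilot accordingly, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL, with a fixed parasite count. Add a no-antibody control and one well at 1 µg/mL. If the suspicion holds, uptake should remain above control at doses too low for beads.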